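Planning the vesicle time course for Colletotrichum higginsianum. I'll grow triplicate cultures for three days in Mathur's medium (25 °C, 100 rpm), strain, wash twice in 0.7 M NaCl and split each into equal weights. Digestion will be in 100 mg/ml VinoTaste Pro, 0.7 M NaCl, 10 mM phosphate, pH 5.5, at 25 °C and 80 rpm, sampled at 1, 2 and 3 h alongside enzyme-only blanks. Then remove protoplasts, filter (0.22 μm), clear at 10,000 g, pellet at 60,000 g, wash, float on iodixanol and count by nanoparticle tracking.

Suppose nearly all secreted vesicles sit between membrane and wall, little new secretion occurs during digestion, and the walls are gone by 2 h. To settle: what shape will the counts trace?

VinoTaste Pro contains glucanases and other wall-degrading activities that open the hyphal wall, while 0.7 M NaCl supports the emerging protoplasts osmotically. Vesicles trapped between membrane and wall escape as the wall opens. Each sample therefore measures cumulative release from a finite store. With little new secretion, that store is not refilled, and once the walls are gone, further digestion has nothing more to free.

Could the enzyme preparation swamp the counts? At 100 mg/ml it may carry plenty of particles, and nanoparticle tracking cannot tell these from vesicles. However, filtration, clearing and washing remove much of this material, and protein aggregates are generally too dense to float with vesicles on iodixanol. Every sample receives the same amount of enzyme, and the matched blanks measure what gets through at each time. Any remainder should be a baseline that can be subtracted, leaving the shape intact.

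The counts should rise and then plateau. The 1 h sample should be above the blank and, with digestion still incomplete, below the 2 h sample. The 3 h count should be about the same as at 2 h, within replicate scatter. How close the first point comes to the plateau depends on how quickly the walls become porous, since vesicles can escape before digestion finishes. Plot blank-subtracted particles per gram of starting mycelium, and use 2 h as the routine harvest time.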